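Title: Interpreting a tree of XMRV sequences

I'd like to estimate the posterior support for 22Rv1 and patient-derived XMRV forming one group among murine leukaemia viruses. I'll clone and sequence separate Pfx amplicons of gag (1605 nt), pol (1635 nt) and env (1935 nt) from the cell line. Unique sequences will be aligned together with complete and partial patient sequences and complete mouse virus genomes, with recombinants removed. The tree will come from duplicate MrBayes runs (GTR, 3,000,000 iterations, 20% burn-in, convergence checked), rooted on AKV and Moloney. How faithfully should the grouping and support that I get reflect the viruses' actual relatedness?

MrBayes treats unsequenced regions as missing data, so each fragment is placed using the sites it does contain. Your gag, pol and env clones share no sites with one another, which raises the question of whether they could be grouped arbitrarily. For that to upset your result, the fragments would have to lack overlapping reference sequences, or carry too little signal to separate XMRV from the mouse viruses.

Neither is likely here. The complete patient and mouse genomes span all three regions and anchor every fragment to the same backbone. XMRV sequences from 22Rv1 and patients are nearly identical, typically differing by well under 1%, whereas most other murine leukaemia viruses differ from them by roughly several percent. Over 1,600–1,900 nucleotides, that provides dozens of distinguishing sites, so each clone can find the XMRV group on its own evidence. Pfx errors will add only occasional private changes that slightly lengthen the tips.

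The missing overlap does limit resolution inside the group, because a gag clone and an env clone cannot be compared directly, and near-identical sequences offer little branching information anyway. However, shuffling members within a clade does not change the posterior probability that the clade exists, which is what you are estimating.

With converged runs, you should expect 22Rv1 and patient-derived XMRV to form one group with high support, probably close to 1, and that grouping should faithfully reflect their very close relatedness.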